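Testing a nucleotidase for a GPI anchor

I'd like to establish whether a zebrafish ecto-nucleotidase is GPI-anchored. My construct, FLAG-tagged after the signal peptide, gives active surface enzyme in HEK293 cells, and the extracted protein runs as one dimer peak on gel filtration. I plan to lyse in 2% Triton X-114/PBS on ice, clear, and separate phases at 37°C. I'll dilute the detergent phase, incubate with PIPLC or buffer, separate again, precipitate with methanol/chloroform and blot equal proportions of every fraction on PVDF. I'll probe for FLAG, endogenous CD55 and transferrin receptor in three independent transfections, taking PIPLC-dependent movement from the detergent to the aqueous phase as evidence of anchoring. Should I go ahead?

What could move this protein into the aqueous phase other than cleavage of a GPI anchor? A protease could release its ectodomain, but endogenous proteolysis should also occur in the buffer incubation. A protease contaminating the PIPLC is harder to exclude absolutely, although intact transferrin receptor remaining in the detergent phase and an essentially full-sized FLAG band would argue strongly against it.

Next I consider the detergent. Cold Triton can leave GPI-anchored proteins in insoluble membranes, so clearing may remove some of the target. That would reduce yield without creating PIPLC-dependent movement, and CD55 will show whether anchored protein survives the procedure. Concentrated detergent and PBS may slow the enzyme, but the detergent phase is diluted, and CD55 tests cleavage in the same tube.

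The dimer could matter because one remaining anchor might hold both subunits in the detergent phase. Again, that would cause an incomplete shift rather than a false one. Could the protein instead be carried along by an anchored human partner? A single dimer-sized peak does not strictly exclude that, but a scarce endogenous partner is unlikely to carry a substantial share of an overexpressed protein.

The tag sits after the signal peptide, away from the C-terminal sequence removed during anchor addition, and surface activity suggests proper folding. Methanol/chloroform removes detergent that would distort the lanes, while the protein precipitates with or without its lipid. Losing that lipid can alter membrane retention during blotting, but comparing all fractions would expose disappearance without a matching aqueous gain.

I would go ahead as planned. I am fairly confident that a PIPLC-dependent shift, with CD55 moving and transferrin receptor staying put, would show GPI anchoring of this construct in HEK293 cells, with little risk of a false positive. An absent shift would be less decisive, because some anchors, particularly those with acylated inositol, resist PIPLC.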